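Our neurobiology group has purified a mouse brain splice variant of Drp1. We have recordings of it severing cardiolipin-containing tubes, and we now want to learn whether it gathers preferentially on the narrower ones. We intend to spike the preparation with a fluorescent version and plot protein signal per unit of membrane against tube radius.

The plot will describe where the probe goes, which represents native Drp1 only if both behave alike. Cutting cannot establish that, since a healthy probe and an inactive bystander both leave unlabeled protein available to sever tubes. It follows that the probe must be tested in isolation.

A useful probe has to reach the membrane, so incubate it with tubes for ten minutes and look for signal after washing. It must also respond to that membrane, so divide its phosphate release rate with cardiolipin liposomes by its lipid-free rate. A quotient near one disqualifies it. Run the unmodified variant alongside to establish normal stimulation and absolute rates.

Human isoform 3 suggests what to try. There, routine Alexa 488 maleimide labeling all but removes stimulation, while BODIPY-FL iodoacetamide can maintain it but may aggregate the protein. GFP is harmful at both ends, though a C-terminal monomeric EGFP fusion blended 1:1 with unlabeled protein can serve. Even for that isoform, labs obtain differing results and favor different ends, so compare candidates directly in your mouse variant.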